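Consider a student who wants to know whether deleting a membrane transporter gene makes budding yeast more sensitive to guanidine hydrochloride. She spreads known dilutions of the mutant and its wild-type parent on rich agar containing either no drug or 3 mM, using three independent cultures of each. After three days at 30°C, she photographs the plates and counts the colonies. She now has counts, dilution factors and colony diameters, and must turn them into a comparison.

The burden that guanidine places on wild-type yeast depends on incubation temperature. Near 22°C, 3 mM can delay or prevent colony formation, particularly from dilute inocula. The reference strain may then grow too poorly to support a comparison, and a lower dose must be worked out first. These plates, however, were incubated at 30°C, where wild type on rich medium is barely affected by 3 mM. The customary dose is appropriate, and the student can analyze the data she has.

For each culture, she corrects the counts for dilution and plated volume, then calculates relative plating efficiency as colonies with drug divided by colonies without. She compares the mutant's ratios with the parent's, using the independent cultures to judge variation. Treating diameters the same way reveals slowed growth that leaves colony number unchanged.

A consistently lower ratio in the mutant indicates greater guanidine sensitivity. As with any deletion phenotype, restoring the gene will test whether its loss is responsible.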